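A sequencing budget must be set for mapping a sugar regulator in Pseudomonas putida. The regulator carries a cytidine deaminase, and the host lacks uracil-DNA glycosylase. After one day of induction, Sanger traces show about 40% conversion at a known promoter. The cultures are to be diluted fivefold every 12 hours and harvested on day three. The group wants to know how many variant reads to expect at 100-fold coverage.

Expected variant reads equal coverage times the edited fraction f at harvest, so we first need f.

Deamination at rate k, acting alone, gives f = 1 − exp(−kt), predicting nearly 80 reads on day three. However, sequencing samples the descendants of competing cells. Over g generations, unedited cells multiply by 2^g, while edited cells with a fractional growth deficit s multiply by 2^((1−s)g). Dividing these gives, without new editing:

final odds = starting odds × 2^(−sg), where odds = f/(1 − f).

Four more passages add about nine generations. An illustrative s of 0.2 takes the odds from 0.67 to 0.19, leaving about 16 reads. New editing offsets some loss, but costly edits anywhere in the genome contribute to s, so all targets can decline together.

Selection is the probable but unproven cause of such declines, and one time point cannot supply both k and s. Therefore, freeze pellets every 12 hours, Sanger sequence several strong and weak targets, and locate the maximum, provisionally expected near 24 hours. Sequence those pellets, and budget from their measured fractions.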